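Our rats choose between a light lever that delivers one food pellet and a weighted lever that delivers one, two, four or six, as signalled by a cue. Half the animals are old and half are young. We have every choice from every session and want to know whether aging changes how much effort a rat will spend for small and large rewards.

First count, in each age group, the rats that always choose the weighted lever, even for one pellet. The reason follows from how the average arises.

A fraction p contributes a hard-choice rate of 1. The remainder contributes f, which depends on reward. Therefore:

Mean = p + (1 − p)f.

Suppose p is 0.3 in old rats and 0.1 in young rats. An identical low-reward f of 0.2 gives means of 0.44 and 0.28, so old rats look keener. At high reward, f values of 0.74 and 0.80 both give about 0.82, so a deficit disappears. A mixed model's normally distributed random effects may represent this cluster at the ceiling poorly.

Compare the counts with Fisher's exact test, tallying always-light rats separately. Then report the same model with and without these inflexible animals, naming the primary analysis beforehand. Exclusion selects on the outcome, so if the fits disagree, report both how common inflexibility is and how flexible rats differ.

Evidence from human patients is mixed and may not transfer to rats, so check your own counts.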